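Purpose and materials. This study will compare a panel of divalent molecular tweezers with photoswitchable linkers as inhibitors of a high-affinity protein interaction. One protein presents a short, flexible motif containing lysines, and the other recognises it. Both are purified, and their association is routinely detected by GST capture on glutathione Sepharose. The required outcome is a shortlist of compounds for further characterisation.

The capture resin can itself bind this compound class, so pull-downs risk discarding real inhibitors. Selection will therefore rest on solution anisotropy. Fluorescent motif peptide (50 nM) will first be incubated with one common, soluble compound concentration (initially 20 µM), because preformed complexes may resist competition. Partner protein will then be titrated with those concentrations maintained. Quadratic binding fits will provide the score, which is apparent KD with compound divided by KD without. Compounds scoring reproducibly above solvent will be shortlisted, and those with unresolved differences will be considered tied.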